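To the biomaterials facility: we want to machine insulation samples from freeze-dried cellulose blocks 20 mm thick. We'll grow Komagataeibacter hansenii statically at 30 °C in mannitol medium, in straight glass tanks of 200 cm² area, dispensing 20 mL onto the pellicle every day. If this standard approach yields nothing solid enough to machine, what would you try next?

We would look first at the combination of a free-floating product and a climbing liquid level. Cells that build where they can reach air will move their building to each new surface. Should the earlier work become submerged, the later work needn't be attached to it.

With K. xylinus in Hestrin-Schramm medium, daily additions as shallow as your 1 mm sink the thickening pellicle and produce unbonded sheets. For your species and medium that is only a suspicion, but it would give blocks that flake apart, and you might wrongly blame the freeze-dryer. Slice a wet pellicle from top to bottom and see whether the layers slide.

If they do, anchor the next culture in woven stainless steel mesh, secured level at the initial liquid surface so that the first pellicle grows into it. Start near a 1 mm aperture. In K. xylinus cultures, 0.2 mm fails to attach and 2 mm costs more material at harvest, though this guidance is qualitative. Try 1 mm and a size on either side, along with a tank without mesh, giving each 20 mL daily once its pellicle forms. Score attachment, separation of layers and cellulose left on the wire, and keep the aperture that gives one block with the least loss.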